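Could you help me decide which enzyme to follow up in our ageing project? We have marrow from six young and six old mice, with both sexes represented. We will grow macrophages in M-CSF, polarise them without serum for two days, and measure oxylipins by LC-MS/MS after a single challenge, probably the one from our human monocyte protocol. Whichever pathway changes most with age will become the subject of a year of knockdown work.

Make your single challenge 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours. If your human protocol uses 2.5 µM A23187 for 15 minutes, it may leave these mouse cells near detection limits, hiding the age differences you hope to rank. Conditioned medium generally drives substantially greater output through COX and 5-, 12- and 15-LOX.

Obtain one batch for all twelve animals. Add 15 µL to 1.5 mL PBS with 1 mM calcium chloride per well and incubate at 37 °C, alongside 1% uninoculated broth controls and a cell-free stimulus blank. Collect into 3 mL ice-cold methanol with deuterated standards, leave at −20 °C for over 2 hours, then centrifuge, acidify and extract on C18.

Not every laboratory sees the same benefit, so inspect viability and protein-normalised stimulated-to-control ratios in your first cultures. Adjust dose and time if either is poor.

Finally, rank the induced pathways by their old-to-young ratios, with confidence intervals. Stratify by sex, since female cells may make several times more mediators, and confirm that your candidate enzyme is expressed before attempting knockdown.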